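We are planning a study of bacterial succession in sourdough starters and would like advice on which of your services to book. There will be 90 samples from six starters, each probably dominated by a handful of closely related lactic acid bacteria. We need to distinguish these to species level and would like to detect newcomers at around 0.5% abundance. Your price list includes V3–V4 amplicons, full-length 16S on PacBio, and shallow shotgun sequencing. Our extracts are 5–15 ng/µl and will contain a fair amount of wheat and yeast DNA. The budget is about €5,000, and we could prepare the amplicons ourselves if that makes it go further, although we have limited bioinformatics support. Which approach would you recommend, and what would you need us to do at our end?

We recommend full-length 16S on PacBio. V3 to V4 cannot separate many sourdough lactobacilli, while shallow shotgun would lose reads to wheat and yeast and require more analysis. Aim for at least 10,000 bacterial reads per sample, giving about 50 reads from a newcomer at 0.5%.

Your budget is plausible for one pooled run, subject to a formal quote. Prioritise our analysis service, including a species abundance table, and prepare the amplicons yourselves only if that is needed to afford it.

At your end, we would need you to do the following:

1. Extract all samples the same way, with bead beating sufficient to lyse Gram-positive cells without badly shearing the DNA. Your concentrations are ample, and about 20 µl of each, sent frozen, should do.
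2. Include two extraction blanks, a PCR blank, a mock community and two replicates, bringing the total to 96. Add flour samples if you can, since flour is a likely source of newcomers.
3. Send a few early and late samples for a pilot. Wheat chloroplast and mitochondrial sequences amplify with 16S primers and can dominate young starters, in which case we would add blocking clamps or sequence more deeply. Yeast DNA is much less troublesome.
4. If preparing amplicons, agree the barcoded 27F and 1492R primers and a proofreading hot-start polymerase with us first. Chimeras of related species can escape filtering and pass for newcomers, and high fidelity does not guarantee few chimeras, so amplify the mock for the pilot and we will check it against its known sequences. Use 1 to 2 ng of template and the fewest cycles that give enough product, about 20 to 25, check for a 1.5 kb band, then pool equally and bead clean. Price the primers beforehand, as they can cancel the saving.
5. Supply a sample sheet giving starter, time point and flour batch, along with the species you expect.

Even full-length 16S cannot reliably separate a few relatives, notably Lactiplantibacillus plantarum and L. pentosus. Keep some DNA back for species-specific PCR if these matter. Shotgun sequencing of selected samples would be the better follow-up if you later want to track strains or yeasts.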